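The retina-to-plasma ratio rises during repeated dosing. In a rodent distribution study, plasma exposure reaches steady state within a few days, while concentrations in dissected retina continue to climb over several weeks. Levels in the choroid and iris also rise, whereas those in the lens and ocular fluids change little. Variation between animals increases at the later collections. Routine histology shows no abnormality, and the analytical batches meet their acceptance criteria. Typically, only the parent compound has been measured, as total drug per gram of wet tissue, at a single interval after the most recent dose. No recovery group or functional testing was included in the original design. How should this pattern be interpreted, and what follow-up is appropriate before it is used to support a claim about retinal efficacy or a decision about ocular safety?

The likeliest explanation is melanin binding, with pigmented RPE or choroid carried into the retinal samples, assuming the strain is pigmented. Rising iris and choroid levels fit this, and inconsistent carryover would explain the growing scatter. True retinal accumulation through slow equilibration or lysosomal trapping comes next, particularly for a lipophilic base, and leads if the animals are albino. Passing analytical batches cannot distinguish these.

The quickest check is to measure melanin in the remaining retinal homogenates and see whether it tracks drug concentration, although absorbance can miss carryover that matters for a strong binder. In rats, fixing the eye in 10% formalin for 90 minutes lets the retina separate more cleanly than fresh dissection. Confirm separation histologically, and check drug loss in paired fixed and fresh posterior eyecups. Follow with in vitro melanin binding and a pigmented versus albino comparison. If cleaner dissection does not settle the location, use imaging mass spectrometry or microautoradiography. Sample across the dosing interval and through several weeks of washout, including major metabolites, since a ratio at one time point does not describe overall exposure.

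For efficacy, total tissue drug is insufficient because much of it may be bound or sequestered. Compare estimated unbound neural retinal concentrations with potency, and show target engagement.

For safety, melanin binding alone does not predict toxicity, but normal histology does not exclude functional harm. Add ERG, fundus examination and OCT to a pigmented animal study long enough to approach plateau, with a recovery group and electron microscopy if phospholipidosis is suspected. Normal results at adequate exposure margins would support nonadverse retention.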